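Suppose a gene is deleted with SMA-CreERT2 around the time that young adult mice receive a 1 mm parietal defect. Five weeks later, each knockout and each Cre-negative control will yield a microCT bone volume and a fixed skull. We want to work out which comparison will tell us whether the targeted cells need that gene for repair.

New bone accumulates in three places, so its total is outer + edge + dural. If each site holds a share w of control new bone and loses a fraction f in knockouts, adding the losses gives:

Overall fractional loss = w(outer) × f(outer) + w(edge) × f(edge) + w(dural) × f(dural).

At five weeks the shares are roughly 0.1, 0.3 and 0.6. This driver labels few dural cells. Suppose, then, that dural bone is unchanged while the other two sites are halved. The total falls by 0.05 + 0.15 + 0, or just 20%.

Pooled microCT can miss a local loss, though whether this arithmetic, noise or poor detection of thin bone is responsible remains open. Measuring each f directly works in any of those cases.

On stained sections through the defect's center, outline new bone over the old outer cortex, past the cut edge and under the old inner cortex. For each site, calculate f = 1 − (mean knockout area ÷ mean control area). Test genotypes site by site, with outer and edge areas chosen beforehand as the primary outcomes.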